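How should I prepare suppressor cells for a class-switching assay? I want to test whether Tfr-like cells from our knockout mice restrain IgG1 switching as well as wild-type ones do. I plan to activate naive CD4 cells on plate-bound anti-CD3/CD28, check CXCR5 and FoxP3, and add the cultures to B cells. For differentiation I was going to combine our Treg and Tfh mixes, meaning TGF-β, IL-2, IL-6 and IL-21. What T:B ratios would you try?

**Best answer:** Change the differentiation medium before choosing ratios, or you may be comparing cultures with hardly any Tfr-like cells. Extra IL-2 holds CXCR5 down, and IL-6 together with IL-21 all but eliminates FoxP3+ cells by day 3.5.

Use TGF-β as your only cytokine, at 5 ng/mL from the moment of plating, along with anti-IFN-γ and anti-IL-4 (try 10 µg/mL each). Don't postpone it, as a day's delay costs nearly all the CXCR5. Put 4×10⁴ cells in 200 µL into flat-bottom 96-well plates coated with anti-CD3 and anti-CD28 at 2 µg/mL apiece.

On day 3.5, stain a sample of each genotype against its own no-TGF-β control. Wild-type cultures should be around 40% CXCR5+FoxP3+. Record the knockout's fraction too, because a difference in composition could be mistaken for a difference in potency.

Cultures made this way do suppress IgG1 switching. They are mixtures, though, so your assay alone won't assign the effect to the double-positives. Prepare both genotypes with this recipe, then run matching twofold T:B dilution series.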